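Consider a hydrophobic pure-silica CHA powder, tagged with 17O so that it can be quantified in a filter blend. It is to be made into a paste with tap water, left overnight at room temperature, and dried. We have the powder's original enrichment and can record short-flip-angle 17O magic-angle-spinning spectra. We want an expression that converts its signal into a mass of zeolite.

The signal counts 17O nuclei, so I = kmf, where m is dry zeolite mass, f is enrichment and k comes from a known standard. Finding m therefore requires the current f. Ordinary room-temperature water removes label from CHA, so the original f underestimates m. Diffraction and 29Si NMR cannot supply f.

Split a small portion of pure powder, wet half as planned, and dry both halves identically. Then f(wetted)/f(control) = (I/m)(wetted)/(I/m)(control), and a fall beyond scatter means loss. Try dry blending first. Otherwise, remeasure f after wetting and calculate m = I/(kf).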